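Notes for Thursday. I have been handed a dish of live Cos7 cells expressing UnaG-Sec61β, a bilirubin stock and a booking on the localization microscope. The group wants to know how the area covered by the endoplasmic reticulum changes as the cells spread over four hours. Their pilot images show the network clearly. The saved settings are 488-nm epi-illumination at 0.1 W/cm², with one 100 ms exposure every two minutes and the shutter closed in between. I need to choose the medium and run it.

A hasty plan would treat this as a UnaG blinking experiment, strip out the oxygen, and report how cells spread during four hours of hypoxia.

When would I want glucose oxidase and catalase alongside bilirubin? They matter in single-molecule work at around 300 W/cm². There, air makes UnaG switch off about five times faster, many events become too faint to detect, and sustained illumination can freeze the cell's interior.

These settings specify 0.1 W/cm², which is three thousand times weaker. Taking k_off ≈ 0.10 × intensity in air as a rough guide, I get 0.01 per second, so each exposure darkens about 0.1% of the fluorescent molecules. They then have two minutes to bind fresh bilirubin. My 120 or so frames total 12 seconds of light, or 1.2 J/cm², less than the localization setting delivers in a hundredth of a second. I am also measuring the whole network's fluorescence, so photons per blink do not limit me. Ordinary oxygenated medium is the right choice.

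First, I will put the cells in their usual growth medium without phenol red, add bilirubin as in the pilot, and shield the stock from light.

Second, I will let the dish settle in the stage incubator at 37 °C with humidified air and 5% CO₂.

Third, I will confirm the power at the sample, choose moderately expressing cells, and check that no pixels saturate.

Fourth, I will run the saved sequence with focus stabilization, leaving some fields unilluminated until the end. Comparing their spreading and internal movement with the imaged fields is my routine health check.

Finally, I will subtract background, segment every frame by the same rule, and plot the covered area against time for each cell.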